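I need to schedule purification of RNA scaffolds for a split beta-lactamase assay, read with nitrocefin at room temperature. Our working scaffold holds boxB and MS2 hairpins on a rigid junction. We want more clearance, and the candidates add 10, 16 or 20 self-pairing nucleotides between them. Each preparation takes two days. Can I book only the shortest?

That clearance comes from a stiff, twisted connector. Lengthening one changes which way its ends point, so neighbours can be close and still unable to touch.

Ten nucleotides sounds like a turn, but paired with each other they give five base pairs, or about 165 degrees. Twenty give about 330. I could spend my only slot on the scaffold that holds the enzyme fragments back to back.

In a split-luciferase junction, roughly 8 extra nucleotides extinguish the signal and roughly 18 partly restore it, probably through helical phase. Flexible protein linkers don't rescue the dark design. My enzyme and junction differ, so I need a screen before committing.

I'll fold the full sequences, count added pairs, and make small transcriptions covering 0 to 22 added nucleotides. After comparing equal RNA amounts against a no-RNA blank, I'll book purification for the best extension, provisionally +20.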